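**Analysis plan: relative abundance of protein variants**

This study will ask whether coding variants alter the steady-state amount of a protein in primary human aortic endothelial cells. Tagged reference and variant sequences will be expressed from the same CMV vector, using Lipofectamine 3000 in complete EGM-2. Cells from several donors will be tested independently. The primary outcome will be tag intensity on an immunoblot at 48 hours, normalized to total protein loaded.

**Conditions for valid measurement.** Unassisted lipofection produces barely any overexpression in these cells, leaving little room to detect a reduction. All cultures will therefore receive MRT67307, which gives approximately four- to fivefold more transgene protein when continued beyond transfection.

The drug will be added at 5 µM directly before complexes containing 2.5 µg DNA per million cells. At 4 hours, cultures will be rinsed and given complete medium with 5 µM drug. Washout will take place at about 24 hours and lysis at 48. Empty-vector cultures will follow the identical schedule.

**Exclusions.** Replenishment at 4 hours will be recorded for every well. Exposure solely before or during transfection confers no gain, so a missed dose could make a normal variant appear scarce. Such wells will be excluded before bands are quantified.

**Comparison.** Signals will represent the whole culture, with no assumption that most cells are transfected. We will subtract empty-vector background, calculate variant-to-reference ratios within each donor, and report their geometric means with confidence intervals as abundance under this treatment schedule.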